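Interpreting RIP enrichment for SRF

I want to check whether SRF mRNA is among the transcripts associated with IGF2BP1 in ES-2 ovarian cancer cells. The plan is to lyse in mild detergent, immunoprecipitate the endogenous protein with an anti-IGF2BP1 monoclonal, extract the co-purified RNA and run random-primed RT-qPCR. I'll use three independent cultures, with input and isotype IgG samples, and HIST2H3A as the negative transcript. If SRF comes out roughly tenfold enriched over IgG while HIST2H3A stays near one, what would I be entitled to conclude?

A tenfold enrichment means that the anti-IGF2BP1 antibody recovers much more SRF mRNA than an irrelevant antibody does from the same lysate. One alternative is that the RNA simply sticks to beads or immunoglobulin. That should affect the isotype sample too, while a generally dirtier specific precipitate should also enrich HIST2H3A. Stickiness would have to favour both this antibody and this transcript by about tenfold, which is unlikely. Random priming also ensures that the non-polyadenylated histone message can be measured properly.

Cross-reaction is a separate possibility that IgG does not control for, with IGF2BP2 and IGF2BP3 the obvious candidates. To overturn the reading, another protein would have to account for most of the recovered SRF. That is unlikely with a monoclonal validated against the paralogues in cells that express IGF2BP1 well, and nothing described suggests a specificity problem. If such validation is lacking, loss of enrichment after IGF2BP1 depletion would supply it.

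Finally, without crosslinking, RNA-binding proteins can exchange partners after lysis, and mild detergent preserves complexes containing several proteins. Exchange could alter the size of the enrichment, but selective recovery still shows that SRF mRNA partitions into IGF2BP1 complexes in the extract. This limits how precisely the interaction can be described without undermining the association being tested.

Provided the enrichment holds after input normalisation, the justified conclusion is that SRF mRNA is selectively associated with endogenous IGF2BP1-containing complexes in ES-2 lysates, supporting its place among IGF2BP1-associated transcripts. Percentage of input should be reported alongside the fold change, since the latter depends on a small IgG background. The result does not establish direct contact, a binding site or regulation of SRF. CLIP would address contact in intact cells, and depletion followed by SRF expression and decay measurements would address function.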